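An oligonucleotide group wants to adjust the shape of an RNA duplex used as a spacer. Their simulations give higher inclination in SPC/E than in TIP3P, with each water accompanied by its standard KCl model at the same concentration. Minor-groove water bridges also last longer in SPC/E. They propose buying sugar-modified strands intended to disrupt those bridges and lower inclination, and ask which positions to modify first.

**1. Do the simulations justify choosing positions yet?**

They do not, because the potassium parameters changed along with the water. The SPC/E-matched ion generally binds more to phosphates and the major groove despite equal salt concentration. It probably causes most of the extra inclination, so the purchase could target a minor contributor.

**2. What should the group calculate before ordering?**

They should simulate all four water and ion pairings with matching boxes and ion numbers, treating mismatched pairings as controls. Inclination should exclude two pairs per end, with replicates supplying error bars. In each water, they take inclination with SPC/E ions minus inclination with TIP3P ions. The mean is the ions' share, and the rest of the original gap is water's. Clearly unequal differences indicate an interaction. They should also count contact cations, out to the first distance minimum near 3.5 Å.

**3. How would the outcome guide the order?**

If contacts and inclination follow the ions, the gap offers little support for targeting bridges. A substantial water share would justify investigating them further. Existing evidence covers little ground, so their own controls should decide.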